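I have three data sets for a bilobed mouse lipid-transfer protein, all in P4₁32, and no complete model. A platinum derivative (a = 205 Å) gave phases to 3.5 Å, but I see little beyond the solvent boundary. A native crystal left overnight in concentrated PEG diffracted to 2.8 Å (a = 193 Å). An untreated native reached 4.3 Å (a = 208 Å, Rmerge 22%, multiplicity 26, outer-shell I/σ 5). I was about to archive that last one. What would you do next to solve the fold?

Keep the untreated native, because it is your best first partner for cross-crystal averaging. Averaging needs matching density inside the mask and a nearly correct starting operator. The PEG-treated crystal has lost about a sixth of its volume, which may have twisted the lobes. Refining a single operator cannot undo that, and your map is too poor to define one per lobe.

1. Rank the natives by cell difference from the derivative. The untreated one, at 1.5%, comes well before the treated one, at nearly 6%. An identical cell would add little phase information.

2. Assess it by I/σ and Rpim ≈ Rmerge/√(multiplicity − 1). Here 22%/5 gives 4.4%, so the high Rmerge is no reason to reject it.

3. Apply density modification to the platinum map, put in tentative helices and draw a mask around them.

4. Run DMMULTI with consistently indexed data, supplying just amplitudes and sigmas for the native. Begin with the molecule in the same orientation and position relative to the symmetry axes, and let the operator refine.

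5. Look for joined-up density and new secondary structure. You may recognise the fold and dock homologues roughly, but side chains are unlikely and one lobe may stay poor.

6. Extract each lobe's averaged density and search with it separately against the 2.8 Å data by molecular replacement. Density avoids the errors of a crude model. If a lobe searches badly, suspect a hinge within it.

7. Inspect marginal hits. A top Z-score near 6 can be correct if that lobe adjoins the securely placed one. Phase from both together, build fully only if both are interpretable, and check Rfree.

Support for this order is limited, and shrinkage does not prove movement. You can check by averaging with each native separately and comparing the maps.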